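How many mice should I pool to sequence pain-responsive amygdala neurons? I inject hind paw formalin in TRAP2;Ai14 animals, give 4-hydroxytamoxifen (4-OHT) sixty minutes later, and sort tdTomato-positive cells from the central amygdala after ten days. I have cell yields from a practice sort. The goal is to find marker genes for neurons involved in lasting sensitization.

Settle which cells you are sorting before calculating pool size. Handling and needle puncture activate the central amygdala, so a sixty-minute dose probably tags those neurons too, and their genes could end up among your markers. Sequencing saline controls will not reliably identify which cells in the formalin sample responded only to the needle.

Start with 4-OHT five hours after formalin. Sham labeling remains elevated with a two-hour gap but is close to background at five, while formalin continues driving activity. Support for the exact interval is thin, so check it by histology. Run saline and formalin at each interval, add a 4-OHT-only group, and select the timing where saline resembles that group and formalin stays well above it. Accept a smaller yield if necessary.

You may miss neurons active only in the first painful minutes, which is a reasonable trade for a sensitization project. Then repeat your practice sort and divide the cells needed per library by the usable cells per mouse. Prepare several independent pools as replicates.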